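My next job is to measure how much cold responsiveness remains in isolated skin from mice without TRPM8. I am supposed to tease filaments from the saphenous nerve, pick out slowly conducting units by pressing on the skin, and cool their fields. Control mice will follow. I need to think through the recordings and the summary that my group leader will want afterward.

I should search each knockout filament by both pressure and hovering ice at 33–35°C, then retest strong responders from 34°C and 30°C, counterbalanced. Pressure alone can miss mechanosensitive fibers that fire around three times the usual cold spikes.

If ice finds more, I can safely write, "Mechanical sampling understated residual sensitivity." Writing "cooler baths hide these fibers" on that evidence alone would overreach, since they might just be sparse.

I'll base prevalence on pressure-found units and, if extra fibers appear, try the paired searches at 33–35°C in every genotype.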